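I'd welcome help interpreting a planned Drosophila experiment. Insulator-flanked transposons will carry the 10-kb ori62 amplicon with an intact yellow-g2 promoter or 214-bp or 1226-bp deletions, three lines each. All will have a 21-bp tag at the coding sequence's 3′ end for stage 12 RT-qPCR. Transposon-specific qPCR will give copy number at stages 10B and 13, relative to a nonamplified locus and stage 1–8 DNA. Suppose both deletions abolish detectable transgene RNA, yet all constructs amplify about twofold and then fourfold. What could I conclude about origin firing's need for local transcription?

A follicle cell carrying one of these transposons fires ori62 around stage 10, transcribes yellow-g2 in a short burst around stage 12, and fires the origin again by stage 13. The measurements follow that sequence. RNA is sampled when the gene should be active, and copy number preserves a cumulative record of firing. The rise from twofold to fourfold therefore indicates roughly one further round after stage 10B, the round most plausibly dependent on transcription.

One concern is that the 21-bp tag alters transcription or origin activity. However, it is present in every construct, and the intact-promoter version tests it directly: detectable tagged RNA and two-step amplification show that both processes tolerate it. To mislead, the tag would have to free the origin from a transcription requirement while preserving its usual timing and extent of firing. That is implausible for such a short insertion.

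Another possibility is that polymerase still crosses the origin in the deletion lines, making RNA that is short-lived or lacks the tag. Stage 12 RT-qPCR cannot strictly exclude this. Yet two different deletions, across several insulated insertion sites, would each have to retain enough hidden transcription to support full amplification despite losing all detectable message. There is no positive reason to expect that, so it limits the wording more than the interpretation. The cell also retains its endogenous yellow-g2 genes and all its other transcription, so any diffusible product remains available to the transposon.

The supported conclusion is that promoter-driven yellow-g2 transcription in cis is not required for either round of ori62 firing in these transposons, and that the deleted sequences are themselves dispensable. This does not show that firing is independent of transcription elsewhere. Any sensitivity to global transcription inhibition would instead point towards a factor supplied in trans.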